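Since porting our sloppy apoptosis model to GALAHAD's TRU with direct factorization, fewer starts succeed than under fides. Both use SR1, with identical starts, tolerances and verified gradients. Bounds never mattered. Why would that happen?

The likeliest cause is that the two solvers take different steps from the same SR1 approximation. In a sloppy model, SR1 readily produces spurious negative eigenvalues along flat directions. TRU with direct factorization solves the trust-region subproblem almost exactly, so it follows that false curvature to the boundary. Fides by default restricts the step to a two-dimensional subspace, which can make it less sensitive to such errors. The subspace doesn't win on every model or implementation, so check it on yours.

The quickest test is to rerun about 20 of the same starts in fides with its full subspace solver. Compare how many end within two negative log-likelihood units of the best overall fit, both in total and per gradient evaluation. If success drops to TRU's level, you probably have your explanation. Then switch TRU to its iterative subproblem solver by setting subproblem_direct to false, and try limiting the Lanczos iterations to around five to ten. You can also supply a positive semidefinite Hessian, using Gauss-Newton for least squares or damped BFGS otherwise. Exact steps are exposed to errors in those approximations too, so try them with both solvers.

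If fides still wins, compare trust-region settings. The initial radius, update rules and norm can all differ, and with finite bounds fides scales steps by the distance to them even when none is active. Try a Euclidean norm and an initial radius of 0.1 to 1 in log parameters.

Check the exit reasons too, since equal tolerances can feed different stopping tests, and judge success by the final objective. If the gap persists, staying with fides is perfectly sensible.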